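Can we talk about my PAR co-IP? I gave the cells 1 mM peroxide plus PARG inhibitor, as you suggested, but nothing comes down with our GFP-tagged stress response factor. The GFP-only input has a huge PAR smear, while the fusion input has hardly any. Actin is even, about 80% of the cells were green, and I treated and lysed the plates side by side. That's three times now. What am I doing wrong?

Probably nothing. Your inputs suggest that overexpressing the factor suppresses PAR accumulation, leaving little to pull down. The GFP-only smear shows that the treatment and detection work. I'd consider these causes, in order:

1. The factor limits the damage, as excess CHD6 probably does, or restrains PARP1. PARG inhibitor can't preserve PAR that was never made. Use five to ten times less plasmid, or immunoprecipitate the endogenous protein. To distinguish the two, try 0.01% MMS for 30 minutes. If PAR returns, suspect protection against peroxide, and use MMS for the IP.
2. The fusion cells have less PARP1 or NAD+, or are dying. Blot for full-length and cleaved PARP1, check viability, and harvest earlier after transfection.
3. PAR is ending up in the pellet with your factor. Boil a whole-cell sample in SDS, and if the smear reappears, sonicate before clearing.

Next, supply the PAR yourself, which tests association independently of suppression. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with free biotin and wash. Lyse untreated cells with both PARP and PARG inhibitors, rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C, wash and blot for GFP. Include biotin-only beads, GFP alone and a known binder such as GFP-CHD4. Proving direct binding takes purified protein.

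Without biotin-PAR, mix beads carrying the fusion from untreated cells with PAR-rich lysate from treated cells, alongside GFP-only beads.

If you still want the co-IP, run a plasmid titration and check inputs alone at 0, 5 and 15 minutes. Use the highest expression that preserves the smear.

Quantify the three experiments you already have, because this could be a finding. More PAR after knockdown would support it.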